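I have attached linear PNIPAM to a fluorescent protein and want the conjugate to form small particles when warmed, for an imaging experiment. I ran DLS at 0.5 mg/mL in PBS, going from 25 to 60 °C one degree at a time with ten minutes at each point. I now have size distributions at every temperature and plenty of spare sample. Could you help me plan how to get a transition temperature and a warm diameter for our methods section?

Most people would read both numbers off the existing curve. That assumes each temperature has one size, but the hot size of uncrosslinked PNIPAM depends on how quickly it crosses its transition, near 32–35 °C. Faster heating gives smaller particles, and your run averaged at most 0.1 °C/min. It also left the conjugate hot in PBS, where aggregation can continue for hours.

1. Prepare fresh aliquots in PBS and a control in water, all at 0.5 mg/mL, because concentration can affect size. Check that the unmodified protein tolerates 60 °C.
2. Take five readings at 25 °C, about 10 seconds apart.
3. Heat straight to 60 °C at about 10 °C/min or faster, and record the rate the liquid achieves. This is the most important change.
4. Allow about 30 seconds, then take five readings. You can wait longer for drift to settle in water. In PBS, read promptly, since rising sizes may mean aggregation.
5. Cool to 25 °C, check that the starting distribution returns, and complete three to five cycles. In salt, precipitates may need prolonged cold storage to redissolve.
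6. Find the transition with a separate aliquot, using 1 °C steps from 30 to 36 °C, then 38, 40 and 60 °C. Expect a larger final size. The effective rate is the step size divided by the combined ramping, holding and reading time.
7. If the hot sizes disagree, run continuous ramps from 0.1 °C/min to your fastest rate, resetting at 25 °C each time. Fit the hot diameter to d = a − b·log₁₀(rate). Evidence for this form is thin, so check that it describes your points.

Report the hot diameter with its heating rate, distribution weighting, medium and time since heating. If the particles shrink, also give the percentage reduction, 100 × (1 − hot diameter/cold diameter).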